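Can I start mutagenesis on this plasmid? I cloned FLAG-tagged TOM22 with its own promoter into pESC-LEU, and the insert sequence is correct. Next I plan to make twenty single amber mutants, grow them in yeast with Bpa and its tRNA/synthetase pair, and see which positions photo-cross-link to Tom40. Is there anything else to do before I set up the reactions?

Yes, fix the parent now, or you may have twenty plasmids to fix later. Your vector carries tRNA3-Leu, whose gene begins 463 nucleotides ahead of the LEU2 start codon and may be missing from your map. It is reported to impair Bpa incorporation severely, so residues that really touch Tom40 could look negative.

The remedy is to drop the HpaI–SfoI fragment from that gene and close the blunt ends. Since your insert is already in, search the entire plasmid for extra sites. If either enzyme cuts elsewhere, remove the tRNA gene by inverse PCR, leaving the LEU2 promoter intact. Read across the junction and make sure transformants still grow on leucine dropout plates.

Then try two or three mutants with and without 0.5 mM Bpa. Plenty of full-length Tom22 without Bpa means background readthrough, which can give functional protein that cannot cross-link. That is why complementation would not settle the matter.

I cannot promise a particular gain, because the reported effect has no number attached. You can measure it by running the same mutant in the old and new backbones.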